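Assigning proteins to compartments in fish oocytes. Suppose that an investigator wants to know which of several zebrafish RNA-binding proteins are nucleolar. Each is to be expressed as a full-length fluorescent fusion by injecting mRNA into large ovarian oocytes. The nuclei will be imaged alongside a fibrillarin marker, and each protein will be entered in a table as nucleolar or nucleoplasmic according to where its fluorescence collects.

Enrichment supports a nucleolar assignment, but its absence is weaker evidence. In full-grown frog oocytes, some true residents, when tagged, enter the nucleus without detectably collecting in nucleoli, even though their partners do collect there. This is reason to check negatives in fish too. Inject the same mRNA batch and marker into early embryos, and image after gastrulation. If neither system shows enrichment, blot for intact protein, then try a smaller or relocated tag. Enter oocyte-only negatives as unresolved, and study each protein wherever its full-length fusion accumulates.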